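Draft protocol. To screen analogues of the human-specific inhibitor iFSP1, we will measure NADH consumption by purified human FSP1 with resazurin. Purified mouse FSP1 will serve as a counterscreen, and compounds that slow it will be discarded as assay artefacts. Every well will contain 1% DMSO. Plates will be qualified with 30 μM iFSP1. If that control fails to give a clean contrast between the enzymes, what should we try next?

Comments. Unequal solvent would be the usual suspect, but DMSO is matched throughout. The weaker assumption is that a compound's species label guarantees an unresponsive control in any format. Such labels often originate in cell experiments. With isolated enzymes, the preference may hold over only a limited range of concentrations, above which both respond.

Here the mouse enzyme is the presumed nonresponder. Its inhibition would make sound plates look faulty, and the discard rule could throw out useful analogues, along with iFSP1 itself.

Although iFSP1 spares mouse cells, it inhibits purified mouse FSP1 in this assay, and nobody knows why. The IC50 is around 13 μM, compared with 0.33 μM for human. Your control should therefore leave roughly 30% and 1% of their activities. Raising the dose would only shrink that gap, so go lower, and calibrate first because these values rest on limited evidence.

1. Fix NADH and resazurin at the screening concentrations.
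2. Titrate verified lots of both enzymes from 0.01 to 100 μM iFSP1, as solubility allows.
3. Move the control to the geometric mean of the fitted IC50 values. Near 2 μM, predict about 86% of mouse and 14% of human activity remaining.
4. Derive nonoverlapping plate limits from independent runs.
5. Compare each analogue's two curves, and stop treating mouse inhibition alone as proof of an artefact.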